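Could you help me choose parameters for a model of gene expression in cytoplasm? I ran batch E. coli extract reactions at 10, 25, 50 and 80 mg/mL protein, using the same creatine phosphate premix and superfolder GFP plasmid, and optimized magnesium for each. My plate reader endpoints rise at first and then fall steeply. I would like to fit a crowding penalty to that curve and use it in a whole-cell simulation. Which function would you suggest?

Hold off on fitting, because your penalty would absorb an effect of the recipe. The best nucleoside triphosphate (NTP) level climbs with extract concentration, and magnesium tuning alone will not rescue your densest samples.

First, remake the premix without NTPs. Take 1 mM each of ATP and GTP with 0.67 mM each of CTP and UTP as 1×. Cross all four extract concentrations with 1×, 2× and 3×, adding 1.5× for the middle two and going toward 6× wherever yield is still increasing. Don't simply triple everything, since that would suppress the dilute samples and distort the curve again.

Next, revisit magnesium around each winner, allowing for extract carryover and about 3.3 mM more chelating nucleotide per 1×. Measure GFP as the fluorescent band on SDS-PAGE, unboiled and alongside purified standards, to exclude autofluorescence.

Repeat on separate days, then fit the best yield at each concentration. Much of the decline will probably disappear. The reason extra NTPs help is unsettled, so don't model it as transcription substrate shortage, or assume that any remaining decline is crowding.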